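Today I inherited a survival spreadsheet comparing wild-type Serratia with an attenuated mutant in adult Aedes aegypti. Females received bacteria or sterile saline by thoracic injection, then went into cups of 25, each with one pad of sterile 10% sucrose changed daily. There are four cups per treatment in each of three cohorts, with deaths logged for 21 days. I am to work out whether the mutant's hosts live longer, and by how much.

A single pad would worry me if it held a dense bacterial suspension, because mosquitoes with nothing else to drink suffer water restriction that can distort strain differences. These females were injected, however, and every group drank clean sucrose, which doubles as water. That problem is absent, and I need no extra cups.

I will plot Kaplan–Meier curves, censor survivors at day 21, and compare strains in a survival model accounting for cup and cohort. Then I will report the hazard ratio and any medians reached, with confidence intervals and the saline group alongside.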